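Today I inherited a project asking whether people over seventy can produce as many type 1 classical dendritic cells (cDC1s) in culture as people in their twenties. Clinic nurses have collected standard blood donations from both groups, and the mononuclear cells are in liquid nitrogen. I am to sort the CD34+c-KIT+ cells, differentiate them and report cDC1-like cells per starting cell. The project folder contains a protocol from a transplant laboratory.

Transplant labs usually grow progenitors in cytokines before transferring them to OP9/OP9-hDLL1, but their cells are mobilized. Mine are not, so they might sit idle in suspension and barely grow on that stroma, leaving little to compare at either age.

I'll go from sorter to feeders, using human marrow mesenchymal stromal cells (16 Gy) with OP9-hDLL1 (30 Gy). Compared with using parental OP9, that should bring about tenfold more live cells, near 100 per progenitor, and a better cDC1-like percentage.

I'll lay down 2,250 and 750 feeders respectively in round-bottom 96-wells, wash the next day and add 1,000 progenitors. My medium is IMDM, 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. In ng/mL, the cytokines are FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. After weekly half changes, I'll count CLEC9A+IRF8+SIRPα− cells on one fixed day between 14 and 21.

The data behind this are sparse and labs disagree, so I'll first try both stromal mixes on spare cells from each age group.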